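An effect can be over before anyone measures it, because the system keeps clearing and replacing things. I've been reading about two examples.

After a single harmful dose, mice can have raised heart injury markers while looking well, then normal values once they fall ill. Probably the leak slows and the proteins are quickly removed. Sampling immediately after dosing and again during illness misses the rise.

Dog stem cells making blood can yield progenitors around day seven that vanish by day nine. The later harvest customary for human cells mostly collects red-lineage cells. Whether species or protocol sets this timing is unknown.

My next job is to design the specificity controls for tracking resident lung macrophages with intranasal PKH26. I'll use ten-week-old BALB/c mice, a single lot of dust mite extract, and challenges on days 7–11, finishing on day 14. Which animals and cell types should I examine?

I too will provoke a response whose middle may resemble neither end. My day 14 lung is the sick mouse or the overdue culture. The fleeting population here is dye-positive dendritic cells, which can appear during challenge, possibly after engulfing labeled cells. If I overlooked them, I might count some as resident macrophages.

So I'll examine four labeled, allergen-exposed mice on day 8 and four on day 11, with labeled saline groups and an undyed exposed control. I'll split dendritic cells from macrophages using CD64 and MerTK first, since negative monocytes and granulocytes won't exclude transfer. Any uptake will mean rechecking my results with stricter gates. I'll also measure starting labeling in both macrophage compartments, without rejecting mice for having dye in the interstitial gate.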